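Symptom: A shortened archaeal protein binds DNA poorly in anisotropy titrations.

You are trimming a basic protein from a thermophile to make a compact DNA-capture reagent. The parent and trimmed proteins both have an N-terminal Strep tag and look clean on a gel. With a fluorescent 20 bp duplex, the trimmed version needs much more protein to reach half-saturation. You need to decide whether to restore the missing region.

Curves like these arise when the missing region helped bind DNA, but also when trimming leaves the protein reliant on a surface that the tag obstructs. The parent has other contacts and may tolerate that same tag, so its good behaviour cannot separate these explanations.

Remedy:

1. Most importantly, prepare both proteins without tags, clearing away protease, free tag and uncut fusion. If you cannot, make an N-tagged pair and a C-tagged pair.
2. Titrate each into roughly 1 nM labelled DNA at 20, 40 and 60 bp, with buffer and GC content held constant. A region that seems dispensable on short DNA can matter when there is room for several contacts.
3. For every condition, divide the trimmed protein's KD by the parent's. If tagged and untagged ratios differ beyond replicate error, the tag is changing the apparent cost of trimming.

Base the decision on untagged protein and the DNA length closest to your application. Evidence for this artefact is limited, so use these measurements to establish whether your protein is affected.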